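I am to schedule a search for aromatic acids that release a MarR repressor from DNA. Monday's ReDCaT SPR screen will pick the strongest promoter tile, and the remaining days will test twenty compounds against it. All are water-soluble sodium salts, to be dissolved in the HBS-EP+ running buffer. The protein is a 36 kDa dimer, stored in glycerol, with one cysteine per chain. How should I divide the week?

The usual headache in a compound screen is solvent mismatch, but these salts need no DMSO. What concerns me is that four days depend on choosing the largest signal from a detector that weighs whatever binds. If protein molecules can attach to each other, a little stray binding brings a lot of mass, and the largest signal need not mark the right partner.

Here the possible attachment is a disulfide, since HBS-EP+ has no reductant. One cysteine per monomer can be enough for an oxidized MarR repressor to give strong responses across a whole promoter, probably because dimers become linked into multimers. I could pick an irrelevant tile on Monday, then spend the week measuring release from DNA that contains no operator. I can't tell in advance whether this protein will do it.

So fresh 1 mM DTT goes into the running buffer, protein dilutions and compound stocks from the outset. On Monday I will screen pre-reduced protein at 10, 100 and 1,000 nM, with an unrelated probe alongside. Compounds start on Tuesday only if a few tiles stand clear of that control, and I will keep Friday for repeats. If everything binds, Tuesday goes to comparing reduced and untreated protein on a nonreducing gel, before I try less protein, more salt or competitor DNA.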